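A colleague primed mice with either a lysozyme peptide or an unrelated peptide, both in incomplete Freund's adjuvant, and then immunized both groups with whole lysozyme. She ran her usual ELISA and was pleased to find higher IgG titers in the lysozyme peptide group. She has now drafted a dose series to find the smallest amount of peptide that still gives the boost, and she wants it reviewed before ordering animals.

The dose series assumes a boost that has not been shown. An unrelated peptide can itself lower later titers roughly threefold, even without homology or detectable immunogenicity after priming. How often this happens is unknown, so first repeat both groups alongside mice primed with adjuvant alone, giving all the same lysozyme immunizations. Compare log10 titers by ANOVA with Tukey intervals. Optimize the dose only if the lysozyme peptide beats both other groups. If it matches adjuvant alone while the unrelated peptide falls below, the control lowered the response. Wide intervals settle neither reading.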